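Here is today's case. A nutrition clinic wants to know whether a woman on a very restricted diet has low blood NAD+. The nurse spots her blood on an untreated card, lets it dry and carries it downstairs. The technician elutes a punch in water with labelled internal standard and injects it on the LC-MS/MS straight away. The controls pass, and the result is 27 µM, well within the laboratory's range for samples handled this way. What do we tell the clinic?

You would distrust a reassuring number if the water eluate had been stored. Over weeks, even at −20 °C, NAD+ in such eluates can double or more, probably because blood enzymes survive drying, and that can hide a deficiency. But look at when this sample was injected. It went straight from elution to the instrument, so there was no storage period in which it could rise. Time on the card tends to lower the reading, which would not make her look falsely normal. We report 27 µM and tell the clinic that her level is within range.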